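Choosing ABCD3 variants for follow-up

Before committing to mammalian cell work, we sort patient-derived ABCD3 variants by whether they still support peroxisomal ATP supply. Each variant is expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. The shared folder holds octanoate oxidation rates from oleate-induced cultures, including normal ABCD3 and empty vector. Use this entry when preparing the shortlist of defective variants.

1. Regrow the whole panel overnight in 2% ethanol medium, omitting fatty acids and Tween 80. Oleate yields oleoyl-CoA, which apparently competes with ATP, so even normal ABCD3 can look defective in the existing data.
2. Remeasure octanoate oxidation, since ethanol leaves sufficient β-oxidation capacity.
3. Subtract the ethanol-grown vector rate from each result. Shortlist weak variants only if normal ABCD3 shows a clear gain, because otherwise losses are undetectable.
4. Check shortlisted variants against normal ABCD3 with a peroxisomal ATP sensor, because oxidation is only indirect evidence.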